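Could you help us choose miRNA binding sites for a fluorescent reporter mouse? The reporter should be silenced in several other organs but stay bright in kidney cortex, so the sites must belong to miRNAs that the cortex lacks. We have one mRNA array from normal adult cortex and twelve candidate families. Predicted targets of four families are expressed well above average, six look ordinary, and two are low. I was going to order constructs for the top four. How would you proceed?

Keep ten candidates in play. Within one profile, miRNAs with raised targets are not detectably scarcer than those with ordinary targets, so your top four have no demonstrated advantage over the middle six. Raised sets tend to have long, GC-poor 3′UTRs, and their position may reflect the genes themselves.

1. Confirm the two low families. Using present genes and conserved TargetScan predictions, compare each family having more than 50 expressed targets with all expressed predicted targets. Require support from two of three measures: a one-sided Wilcoxon test at p < 0.1, a one-sided Welch test on log expression at p < 0.1, and a top-ranking ratio of targets below to above the background median.
2. Set confirmed families aside, because they may silence your reporter.
3. Measure the other ten by RT-PCR in cortex, covering each family's members. Some abundant miRNAs leave no mRNA signature.
4. Choose by low measured abundance in cortex and high abundance in the organs you want dark.
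5. Before making mice, test each construct in cortical cells against a version with mutated sites.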